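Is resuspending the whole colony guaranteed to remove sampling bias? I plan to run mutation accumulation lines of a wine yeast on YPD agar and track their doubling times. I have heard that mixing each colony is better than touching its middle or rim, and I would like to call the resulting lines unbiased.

No. Mixing standardizes sampling by drawing cells in proportion to their numbers, but in simulations even random whole-colony sampling over-represents beneficial mutations. It is still the right default. In E. coli on LB agar, lines repeatedly taken from the middle grow more slowly and tolerate stress better than lines from the rim, despite single-cell bottlenecks. Whether yeast does likewise is unsettled, so treat position as something to control. Call your sampling standardized. At a fixed age, take the colony nearest a mark made before spreading, mix it all in PBS, then dilute and replate.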